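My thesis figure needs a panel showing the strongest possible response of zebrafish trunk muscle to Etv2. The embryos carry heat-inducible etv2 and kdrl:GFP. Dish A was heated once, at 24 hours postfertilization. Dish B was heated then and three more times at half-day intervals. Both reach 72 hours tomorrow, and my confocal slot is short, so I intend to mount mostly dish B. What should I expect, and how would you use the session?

A quick look at dish B could convince you that Etv2 cannot activate kdrl in muscle, and that would be wrong. Expect plentiful ectopic GFP in A and virtually none in B, probably with faint intersomitic vessels and swelling around the heart. Etv2 works only briefly in development, and driving it again and again can wipe out what the first induction achieved. Fast fibers also stop being recruitable at around 30 hours.

Mount A first for your panel. Then image B with identical settings, noting ectopic cells, native vessels and edema. Fix some embryos for apoptosis staining and let others recover for another look, because darkness alone cannot distinguish death, reversion and delay. The mechanism is unresolved and the evidence is only qualitative.

With your next clutch, confirm the pattern using one, two and four shocks, each with equally heated siblings lacking inducible etv2. Claim conversion only after lineage labeling and perfusion. Keep your conclusion to fish, too. Human cultures can convert under days of steady ETV2, so there you would also test continuous induction with and without withdrawal.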